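Blotting for a nuclear protein is meant to reveal nuclear contamination in isolated mitochondria. But c-Jun, a tempting choice, also resides inside mitochondria in some cells, so clean preparations look dirty. Histone H3 gives an independent answer.

Similarly, beads against CD66b are meant to collect granulocytes from blood. In sepsis they can also catch monocytic cells bearing that protein, overstating granulocyte content. Both markers prove less exclusive in a new setting.

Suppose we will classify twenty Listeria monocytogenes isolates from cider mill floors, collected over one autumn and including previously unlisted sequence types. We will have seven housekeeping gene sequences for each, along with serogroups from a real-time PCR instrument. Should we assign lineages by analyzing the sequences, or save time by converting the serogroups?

Conversion would again trust a marker beyond familiar territory.

- **Marker:** c-Jun and CD66b correspond to ORF2819, the IIb target.
- **Presumed source:** Nuclei and granulocytes correspond to lineage I, which would be overestimated.
- **Overlooked source:** Mitochondria and monocytic cells correspond to lineage III.

Choose the sequences. Lineage III can carry ORF2819, whichever instrument detects it, and can be common in fruit packinghouses, so mills warrant checking. Rather than adding another single marker, put the unlisted types into a neighbor-joining tree of the seven concatenated, aligned genes, alongside references for all four lineages. Assign by clear clustering, and obtain genomes for doubtful cases.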